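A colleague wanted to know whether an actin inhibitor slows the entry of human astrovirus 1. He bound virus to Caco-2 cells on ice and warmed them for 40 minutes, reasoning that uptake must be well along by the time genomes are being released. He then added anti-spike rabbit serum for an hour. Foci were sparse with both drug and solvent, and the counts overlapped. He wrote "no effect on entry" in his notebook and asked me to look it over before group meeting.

Reporting "no effect" could dismiss a working inhibitor. With so few foci in the solvent wells, even a sizeable delay could be lost in counting noise.

His order of events is right, but serum resistance does not mark the moment of uptake. Astrovirus can need about two hours to reach half-escape from polyclonal serum, between two and three times as long as it needs for genome release. Even a monoclonal that fully neutralizes bound virus can give a half-time of about an hour. The reason is unsettled, and these rough values may not hold for his serum. I recommended repeating the work as follows.

1. Choose one serum dilution, contact time and temperature, and keep them throughout. Changing any of them means calibrating again.
2. Add serum to some wells before any warming. These should be nearly blank. If they are not, check the serum's potency and whether the plate stayed cold.
3. With solvent only, add serum after 30, 60, 120, 180 and 240 minutes, keeping companion wells without serum. Carry on longer if the counts have not levelled off.
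4. Divide each serum count by its companion count and interpolate where the ratio passes 0.5. If it has already passed at 30 minutes, repeat with 5, 10 and 20 minutes.
5. Retest drug and solvent at the interpolated time, giving each its own companion wells. A drug that slows entry will lower the ratio.
6. Check any delay with a method that needs no antibody, such as neutral red photoinactivation. Compare fold changes, because the gap in minutes between the two methods does not measure a stage of entry.

The solvent curve matters most, and it costs no drug. If he has no time for it, two hours of warming is the best available guess. For group meeting, he should describe the present result as inconclusive.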